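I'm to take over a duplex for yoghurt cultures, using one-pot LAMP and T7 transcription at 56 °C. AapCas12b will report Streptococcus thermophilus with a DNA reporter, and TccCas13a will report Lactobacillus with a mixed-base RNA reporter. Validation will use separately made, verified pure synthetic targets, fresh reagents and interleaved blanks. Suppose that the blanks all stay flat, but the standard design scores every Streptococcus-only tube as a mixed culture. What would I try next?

Everyone would suggest contamination, but pure templates and flat blanks throughout make that a poor explanation.

What strikes me is that one readout would be following the other's input, in a tube where nothing separates them. An enzyme with a wider appetite than its assigned job can do that: once awake, it consumes its neighbour's substrate too. Blanks look fine because nothing wakes it.

In my tube, Streptococcus DNA activates AapCas12b, and the neighbouring substrate is the Lactobacillus reporter. I could end up passing starters that had lost their Lactobacillus altogether.

Active AapCas12b can cut mixed-base RNA while leaving poly(U) intact. Not every lab sees interference, though, so I need to establish that it's my problem. I'll run abundant Streptococcus target alone in the full mix, then without Cas13a, then without the Cas12b guide, each against a no-target tube. If I'm right, the RNA signal should survive the first omission and vanish with the second.

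Repurifying the enzyme wouldn't cure that, and neither would BrCas12b, which also cuts RNA. I'd limit TccCas13a to internal-control duty and try HheCas13a for Lactobacillus, at 80 nM complex with 1 µM poly(U) reporter. Its one-pot record is uneven, so I'd screen primers and guides, and commit only when Lactobacillus gives a clear signal and abundant Streptococcus alone leaves that channel at baseline.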